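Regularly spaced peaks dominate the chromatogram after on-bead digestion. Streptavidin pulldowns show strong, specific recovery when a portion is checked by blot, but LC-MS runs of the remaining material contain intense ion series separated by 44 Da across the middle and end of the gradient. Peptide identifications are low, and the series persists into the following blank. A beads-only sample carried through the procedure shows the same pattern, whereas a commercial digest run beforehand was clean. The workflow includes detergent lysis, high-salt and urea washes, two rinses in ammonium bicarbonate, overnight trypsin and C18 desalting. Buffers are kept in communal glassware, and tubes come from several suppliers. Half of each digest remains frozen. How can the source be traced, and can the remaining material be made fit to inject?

The 44 Da spacing indicates polyethylene glycol, most likely from Triton or NP-40 in your lysis buffer, otherwise from glassware or tubes. C18 concentrates it, but the digests are probably recoverable.

1. Flush the LC until blanks are clean, replacing the trap if necessary.
2. Run mock preparations omitting detergent, communal glassware or suspect tubes in turn, injecting the likely cleanest first.
3. Clean the frozen beads-only digest by strong cation exchange. Load at low salt below pH 3, wash with acidified acetonitrile, elute with 5% ammonium hydroxide in 50% acetonitrile, and dry. SP2 bead cleanup is a good fallback.
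4. If the ladder disappears, check recovery on one real sample before processing the rest.

Next time, use dedicated bottles and five detergent-free washes, changing tubes because detergent clings to plastic.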